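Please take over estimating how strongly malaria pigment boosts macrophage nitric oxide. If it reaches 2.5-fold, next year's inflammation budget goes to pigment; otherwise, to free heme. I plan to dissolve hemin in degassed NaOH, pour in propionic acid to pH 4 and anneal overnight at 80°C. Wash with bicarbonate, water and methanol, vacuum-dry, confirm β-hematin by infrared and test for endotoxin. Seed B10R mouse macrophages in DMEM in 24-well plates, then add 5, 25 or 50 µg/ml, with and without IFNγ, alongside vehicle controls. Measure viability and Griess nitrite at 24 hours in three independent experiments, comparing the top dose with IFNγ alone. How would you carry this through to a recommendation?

Since the budget turns on an absolute threshold, I need the size of the response to represent real malaria pigment. Endotoxin would synergize with IFNγ, but it is being tested. Residual heme should largely leave in the bicarbonate washes, and viability measurements cover toxicity. Pigment absorbs near the Griess wavelength, though ordinary clearing of the supernatant should remove the insoluble material. IFNγ alone is the appropriate denominator, provided its nitrite is comfortably measurable.

The material itself is harder to dismiss. Pouring acid into alkaline hemin precipitates it rapidly, and even after annealing, the product can differ from the regular crystals parasites make in size, crystallinity and aggregation. Vacuum drying can add clumping. Infrared confirms the iron-carboxylate linkage, but says little about those physical properties. Macrophages encounter particles and surfaces, so 50 µg/ml of this preparation need not deliver the same stimulus as 50 µg/ml of native hemozoin, which also carries adsorbed lipids and proteins.

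Dividing by IFNγ alone does not remove that difference, because it affects only the numerator. Nor would the dose series reveal it, since an unrepresentative preparation can still give a smooth curve. Fine crystallites might exaggerate the response, while large clumps or missing surface components might weaken it. As a rough illustration, a 30 percent bias would turn a true twofold boost into 2.6-fold and reverse the decision.

I would keep the protocol with one addition: run native hemozoin, gently isolated from mycoplasma-free parasite cultures, on the same plates at matched heme content and with the same endotoxin testing. I would recommend pigment if the native material clearly reaches 2.5-fold at the top dose, and free heme if it clearly falls short, reporting an interval spanning the threshold as unresolved. I am fairly confident that the synthetic preparation alone risks misdirecting the budget, although I cannot predict in which direction.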